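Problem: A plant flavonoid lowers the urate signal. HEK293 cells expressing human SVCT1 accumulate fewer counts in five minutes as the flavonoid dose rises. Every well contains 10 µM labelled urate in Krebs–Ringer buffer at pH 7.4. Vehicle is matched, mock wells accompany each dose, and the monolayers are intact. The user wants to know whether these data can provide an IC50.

Counts fall when an inhibitor slows urate entry. Urate solubility becomes an obstacle only when saturation kinetics demand millimolar substrate. In that case pH 10 buffer helps, because brief SVCT1 uptake is roughly unchanged there, subject to a tracer check. Here urate is only 10 µM and dissolves readily, so keep pH 7.4 and analyse as usual. Subtract mock uptake, express each result as a percentage of the vehicle control, and fit an inhibition curve against log flavonoid concentration. Report the IC50 with the pH and urate concentration.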